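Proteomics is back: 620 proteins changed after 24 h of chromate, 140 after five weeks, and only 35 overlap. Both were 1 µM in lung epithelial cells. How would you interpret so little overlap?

I would read it as an acute stress response giving way to an adapted or selected population, possibly carrying less chromium, although comparing significance lists probably exaggerates the difference. At 24 h, chromate typically triggers DNA damage, oxidative stress and cell cycle responses. By five weeks, you are measuring the cells that kept growing in it.

The overlap is also larger than it looks. Those 35 proteins are a quarter of the chronic list. If you quantified about 6,000 proteins, chance would give roughly 14. Check whether the 35 move in the same direction.

The most useful next step is to plot the log fold changes against each other for all proteins quantified at both times. A positive correlation with a shallow slope suggests the same response has weakened, with many proteins slipping below the cutoff. Little correlation, with strong changes unique to five weeks, supports a different state. Test this with a treatment-by-time interaction in limma, and compare pathways by ranked enrichment analysis, since pathways often agree when individual hits do not.

Before settling on biology, check that each time point had its own passage-matched control, because five weeks of culture changes the proteome by itself. Compare replicate scatter, missing values and batches too, as noisier chronic samples would give fewer hits. Time since the last dose also matters, since cells harvested three days after feeding may have seen little recent Cr(VI).

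Even at the same 1 µM, cells passaged in chromate for weeks can hold roughly a third as much chromium as at 24 h, which could itself give fewer hits. This may vary with line and feeding schedule, so measure cellular chromium in both arms. If the chronic level is lower, add a 24 h arm at a proportionally lower dose and the same density, and confirm that the burdens match.

To test adaptation, give long-exposed and passage-matched naive cells a fresh 24 h challenge, then measure cellular chromium, gamma-H2AX and a few top acute hits. A blunted response with less newly accumulated chromium suggests reduced uptake, while one with similar uptake suggests tolerance or altered signaling. A two-week washout will then help separate reversible adaptation from stable change or selection.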